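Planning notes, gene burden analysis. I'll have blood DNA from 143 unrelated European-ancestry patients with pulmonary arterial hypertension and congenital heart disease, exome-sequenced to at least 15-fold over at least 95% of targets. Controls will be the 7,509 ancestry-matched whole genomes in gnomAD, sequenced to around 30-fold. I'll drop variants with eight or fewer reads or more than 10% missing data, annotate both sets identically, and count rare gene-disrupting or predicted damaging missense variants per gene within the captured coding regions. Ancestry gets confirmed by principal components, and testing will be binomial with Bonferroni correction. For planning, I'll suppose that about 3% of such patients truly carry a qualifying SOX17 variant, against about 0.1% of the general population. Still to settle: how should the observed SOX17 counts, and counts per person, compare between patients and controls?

The straightforward expectation is about 4 carriers among 143 patients and 7 or 8 among 7,509 controls. Controls will probably have the larger raw count, but per person the rates are 0.03 against 0.001, a roughly 30-fold enrichment in patients.

Poor SOX17 coverage in controls could inflate that ratio by hiding their variants. To create the whole excess, though, it would have to hide about 97% of them. Genomes at 30-fold depth cover coding sequence fairly evenly, and in a GC-rich gene such as SOX17, the patient exomes are more likely to have gaps, which would shrink the excess. Missing a tenth of control variants would only move the ratio to about 33.

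Sampling will move the patient count, most often between 2 and 7. Against a null expectation of 0.14, about five carriers are needed to clear an exome-wide Bonferroni threshold near 2.5 × 10⁻⁶, so significance is not assured. The expected comparison holds: a handful of carriers in each group, and a genuine, roughly 30-fold higher rate in patients.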